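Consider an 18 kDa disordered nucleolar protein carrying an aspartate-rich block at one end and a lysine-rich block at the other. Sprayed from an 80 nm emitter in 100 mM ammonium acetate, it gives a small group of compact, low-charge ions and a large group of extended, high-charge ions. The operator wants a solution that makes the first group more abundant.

Most people would add NaCl, since it can make folded proteins appear smaller. But follow the ions from solution.

Attraction between the blocks closes the chain. Its range scales as 1/√I, where I = ½Σcᵢzᵢ² sums concentration times squared charge over all ions, including ammonium acetate. Raising I therefore opens the chain. Open chains acquire more charge during spraying and remain extended, which sodium adducts scarcely offset.

So minimise I: use about 20 mM ammonium acetate without NaCl. Experimental support is slim, so confirm that compact ions gain intensity share across the whole spectrum.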